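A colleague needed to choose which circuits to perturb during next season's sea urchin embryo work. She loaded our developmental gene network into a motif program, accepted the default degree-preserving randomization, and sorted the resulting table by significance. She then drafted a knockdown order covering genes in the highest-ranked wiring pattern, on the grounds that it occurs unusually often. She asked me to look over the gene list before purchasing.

My review is that the order should wait, because its ranking comes from one run. Successive edge-switched networks resemble each other, and a fresh seed can change significance enormously despite thousands of samples. She should compare null distributions and verdicts from at least four independent runs, switching more before and between samples if they diverge. Continued divergence leaves her choice unsupported.

She should also see whether the default scores concentration, a pattern's fraction of all connected subgraphs that size. That fraction can be elevated while the count is depleted. Her rationale requires testing counts.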